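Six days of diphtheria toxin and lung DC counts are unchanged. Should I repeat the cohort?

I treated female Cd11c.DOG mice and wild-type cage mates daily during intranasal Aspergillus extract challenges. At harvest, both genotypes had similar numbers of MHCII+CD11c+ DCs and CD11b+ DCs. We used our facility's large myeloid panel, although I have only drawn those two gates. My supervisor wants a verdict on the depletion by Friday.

Calling this a failure could mean throwing away a cohort in which depletion worked. When CD11c-directed dosing is repeated during lung inflammation, CD64+ inflammatory DCs can climb above control numbers and make up the entire conventional DC deficit in both gates.

Reopen the files, checking that the panel includes XCR1, Mgl2, CD26 and CD64. Remove macrophages using several markers so that CD64+ DCs are retained. Using the inflamed wild types to set boundaries, separate CD11b+ DCs into CD26-low CD64+ inflammatory cells and CD26-high cDC2s. Then count Mgl2+ cDC2s and XCR1+ cDC1s per lung. Base your verdict on 1 − (mean transgenic count / mean wild-type count) for each.

The offset has only been documented in a narrow setting, so check it yourself. Changes in non-overlapping subsets, including unclassified cells, must sum to the change in the total. Conventional losses matched by inflammatory gains would explain your flat counts. Suspect real failure if cDC1s, plasmacytoid DCs and alveolar macrophages persist.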